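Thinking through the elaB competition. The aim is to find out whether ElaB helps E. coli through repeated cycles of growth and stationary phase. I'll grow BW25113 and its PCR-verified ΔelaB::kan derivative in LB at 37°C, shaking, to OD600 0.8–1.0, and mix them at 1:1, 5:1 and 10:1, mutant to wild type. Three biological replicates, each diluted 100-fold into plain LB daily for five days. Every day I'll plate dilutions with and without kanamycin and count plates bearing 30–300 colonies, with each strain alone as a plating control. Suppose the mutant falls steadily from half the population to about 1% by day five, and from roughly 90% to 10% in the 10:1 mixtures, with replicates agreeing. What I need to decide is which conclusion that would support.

Let's convert to mutant-to-wild-type ratios. One mixture falls from 1 to 0.01 and the other from 10 to 0.11, both roughly a hundredfold, or 2.5-fold daily. Each transfer allows 6.6 doublings, giving about 33 generations and a disadvantage equivalent to 0.14 per generation.

Could the kanamycin cassette cost that much? A rough cost of 1–2% per generation would shift the ratio only 1.4- to twofold overall, far short of what we see.

Could sampling mislead us? We transfer tens of millions of cells per millilitre, so drift is negligible even at 1%. Separate dilutions keep both plates countable, and the mutant-only control would reveal poor recovery on kanamycin. A constant plating bias would not produce a steady decline anyway.

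Now consider timing. Regrowth exhausts LB within several hours, leaving most of each day in stationary phase. Our daily counts therefore combine survival, lag and growth.

We can conclude that the deletion strain has a substantial competitive disadvantage, similar across these starting ratios, supporting a role for ElaB in fitness through repeated growth and stationary phase. Complementation would secure the assignment to elaB itself, and sampling within one cycle would show which phase matters.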